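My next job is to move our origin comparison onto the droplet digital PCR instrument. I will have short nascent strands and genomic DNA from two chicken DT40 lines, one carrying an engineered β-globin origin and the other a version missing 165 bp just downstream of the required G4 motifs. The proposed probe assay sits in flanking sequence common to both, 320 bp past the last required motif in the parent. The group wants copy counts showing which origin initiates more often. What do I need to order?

Counting droplets will tell me how many molecules contain the target, but the target will be in a different place. Going 3′ along the G-rich strand from the last required G4, I get 320 bp for the parent and 155 bp for the deletion.

With qPCR, a shortened β-globin origin at one DT40 locus reads about twice as high at roughly that near position as it does almost 200 bp further away. I shouldn't assume the same size of effect in my setup, but absolute counts would do nothing to equalize the positions.

So I need a second assay, about 165 bp further into the flank, for the deletion line. I'll calibrate each assay on genomic DNA from the corresponding line so that assay performance doesn't masquerade as position. Running both on a single nascent strand preparation from the deletion will show whether the choice matters here: it does if they differ by more than replicate scatter.

I'll order both assays and give the group the counts taken about 320 bp from the motif in each line.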